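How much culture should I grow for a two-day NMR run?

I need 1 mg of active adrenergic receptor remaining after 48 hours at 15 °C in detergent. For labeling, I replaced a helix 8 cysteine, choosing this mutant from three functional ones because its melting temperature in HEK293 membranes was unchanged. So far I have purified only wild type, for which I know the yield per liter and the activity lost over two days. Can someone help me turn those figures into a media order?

The volume in liters is 1 mg divided by (Y × f), where Y is the active yield in mg per liter and f is the fraction surviving the run. However, you cannot borrow f from wild type. Helix 8 cysteines often carry palmitate, whose loss can go unnoticed in membranes and still make purified receptor decay much faster. Your order could be severalfold too small, and a mutant you rejected might last far better. This behavior is established for only one receptor, so test yours before buying.

1. Make small preparations of wild type and all three mutants in the NMR detergent, with equal ligand and cholesteryl hemisuccinate. About 20 ng supplies one G protein activation reaction.
2. Incubate at roughly 40–42 °C, chill aliquots at intervals, and choose the mutant with the highest background-corrected A(t)/A(0), meaning remaining activity over initial activity.
3. Identify the acylated cysteine by tandem mass spectrometry of unreduced, unalkylated digests, looking for an extra 238.23 Da. Favor keeping it.
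4. Measure the winner's own Y, and measure f after 48 hours at 15 °C.

Calculate the order from those values.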